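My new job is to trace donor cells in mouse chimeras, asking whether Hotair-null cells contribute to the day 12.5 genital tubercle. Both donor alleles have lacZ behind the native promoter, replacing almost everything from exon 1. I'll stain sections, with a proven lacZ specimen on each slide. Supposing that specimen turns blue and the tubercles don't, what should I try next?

I needn't remake the X-gal, since the specimen on the same slide would vouch for it. What bothers me is that the edit destroying the gene is also my only means of seeing the cells. Removing a gene's interior may remove controls its replacement depends on, making cells invisible even when present.

This Hotair design does fail as a reporter, despite producing the tail phenotype, while the exon 2 version stains faithfully. Lost splicing or regulatory sequence is only a guess at why. I could end up claiming that mutant cells are excluded from a tissue that is full of them.

So before making more chimeras, I'd stain about five ordinary heterozygous embryos with this exact allele, beside positive and wild-type controls, and look for the RNA in matched wild types. Blank heterozygotes with RNA present would implicate the allele. I'd then keep the deletion as my null and follow the donor cells with an independent, constitutive label.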